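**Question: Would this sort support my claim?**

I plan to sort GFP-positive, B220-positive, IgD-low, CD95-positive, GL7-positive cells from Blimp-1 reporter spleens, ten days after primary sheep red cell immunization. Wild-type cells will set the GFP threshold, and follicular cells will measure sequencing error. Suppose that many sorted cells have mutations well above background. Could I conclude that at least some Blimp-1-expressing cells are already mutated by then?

**Best answer**

Your gate has an all-or-nothing requirement, and those can exclude real but atypical cases. Here, germinal center cells seem to shed GL7 as Blimp-1 climbs. Anyone taking a census would need to keep the mutated GL7-low, GFP-bright cells, while rejecting the mostly germline GL7-negative, GFP-dim ones.

But that omission misleads only when a conclusion depends on who was left out. Yours says "at least some", and no uncollected cell can undo the mutations in a collected one. So yes, the claim would hold. Use the standard gate, compare against your follicular background, and report it in those words.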